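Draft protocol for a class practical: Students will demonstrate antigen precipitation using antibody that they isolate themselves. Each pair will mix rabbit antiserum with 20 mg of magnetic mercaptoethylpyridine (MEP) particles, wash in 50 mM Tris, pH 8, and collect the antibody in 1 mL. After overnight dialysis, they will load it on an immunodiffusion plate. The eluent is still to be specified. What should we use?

Comments: The collection step asks one small portion of liquid to unload a large surface. Wherever that is done, released material can settle back, and a dilute solution may be too weak to tip the balance.

At this 20 mg/mL, the standard column buffer, 50 mM acetate at pH 4, can recover under a fifth. Students might see no precipitin line and decide that their antibody was inactive.

Raising acetate strength and avoiding thicker suspensions can help more than lowering the pH. Around three quarters can come off in 0.5 M, probably through buffering or salt effects, with some loss of purity. Reports conflict, so rehearse it before class.

1. Elute loaded aliquots at 20 mg/mL in 0.05, 0.1, 0.5 and 1 M acetate, each at pH 4.
2. Measure antibody specifically, check albumin by SDS-PAGE, and select the weakest buffer that yields enough for a clear line.
3. If that is 0.5 M, prepare 0.08 M sodium acetate with 0.42 M acetic acid and adjust to pH 4.
4. Have students resuspend completely in 1 mL and mix for ten minutes.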